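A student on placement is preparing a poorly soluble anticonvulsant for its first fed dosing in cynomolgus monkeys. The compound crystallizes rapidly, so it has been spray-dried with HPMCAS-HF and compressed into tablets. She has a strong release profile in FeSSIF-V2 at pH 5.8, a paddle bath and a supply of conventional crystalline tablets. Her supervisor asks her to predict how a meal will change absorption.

Measure release from pH 5.0 to 6.0, and inspect whatever fails to dissolve, before making the prediction.

**Question 1. Why is her existing profile insufficient?**

The fed cynomolgus intestine reportedly ranges over about pH 5–6. HPMCAS-HF may release drug freely at 5.8 while hardly dissolving at 5.0–5.5. Drug held in the soaked polymer then has time to crystallize, and reaching a less acidic part of the gut may not restore its advantage. Her profile leaves this untested.

**Question 2. What should she do at the bench?**

She should prepare otherwise identical FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, plus FaSSIF for the fasted comparison. After measuring crystalline solubility, Cs, in each, she should run both tablet types separately in triplicate, loading at least about twice Cs. Each dissolved concentration, C, is expressed as S = C/Cs.

Runs should last about five hours at 75 rpm, because 150 rpm can conceal gelling and sluggish disintegration. An additional set should pass through gastric medium before intestinal medium, as even an hour there can produce crystals. Microscopy or powder X-ray diffraction of the residues shows whether unreleased drug has crystallized.

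**Question 3. How should she interpret and verify the outcome?**

The acidic vessels matter most. If S remains around 1 or lower at pH 5.0–5.5 and the control is indifferent to pH, food may decrease AUC and Cmax, with a more variable peak arriving many hours later. Crystalline residue strengthens the warning. Supersaturation at every pH makes the risk smaller.

Animal evidence is sparse, so she cannot calculate the loss from these curves or assume it applies to other species. She should verify it in a fed/fasted crossover of both products, collecting blood to 48 hours, including between 8 and 24. A lag greatly exceeding the crystalline tablet's suggests that the formulation is responsible.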